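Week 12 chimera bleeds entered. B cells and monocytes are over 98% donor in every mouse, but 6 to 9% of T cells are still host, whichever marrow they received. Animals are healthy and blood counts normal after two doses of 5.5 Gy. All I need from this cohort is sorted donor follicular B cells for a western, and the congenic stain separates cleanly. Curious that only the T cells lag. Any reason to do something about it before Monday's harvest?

No, go ahead on Monday. Residual host T cells at 6 to 9% are normal after split-dose irradiation. Some mature T cells, particularly memory and regulatory cells, survive and expand in the depleted host, whereas B cells are very radiosensitive and monocytes are quickly replaced from marrow. Seeing it with every marrow type fits that explanation.

Sort live, single, donor-marker-positive CD19+ cells that are CD93 negative, CD23 high and CD21 intermediate, with CD3 in the dump channel. Check purity on a small aliquot, then wash in cold protein-free PBS before lysing equal cell numbers, so that serum protein doesn't distort your western loading.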